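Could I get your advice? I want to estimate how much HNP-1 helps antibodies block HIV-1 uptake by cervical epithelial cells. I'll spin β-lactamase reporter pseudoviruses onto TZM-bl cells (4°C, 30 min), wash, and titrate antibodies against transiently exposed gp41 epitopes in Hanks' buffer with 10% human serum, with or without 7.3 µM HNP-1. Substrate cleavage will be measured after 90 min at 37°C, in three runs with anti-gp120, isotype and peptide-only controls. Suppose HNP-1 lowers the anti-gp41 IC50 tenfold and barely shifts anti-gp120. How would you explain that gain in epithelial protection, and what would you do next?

Your comparison assumes that the cell line's peculiarities cancel between wells with and without HNP-1. TZM-bl cells are cervical in origin, but they are engineered to express abundant CD4 and CCR5, and β-lactamase cleavage reports fusion. Cervical epithelial cells generally lack CD4 and mostly capture, endocytose or transcytose virus without fusion. Your transient gp41 epitopes are exposed after receptor engagement, so the difference cannot cancel: the step HNP-1 appears to affect is largely absent from the cells you care about.

Toxicity or reporter interference could also reduce the signal, but your peptide-only wells and the nearly unchanged anti-gp120 curve make those poor explanations for a selective tenfold shift.

Most likely, HNP-1 slows receptor-driven fusion and leaves gp41 intermediates exposed to antibody for longer. That does not demonstrate epithelial protection, and I would expect little of the gain to carry over to epithelial uptake. Next, repeat the titration on polarised primary cervical epithelium, measuring internalised p24 or viral RNA after removing surface virus, plus passage to the basal side. Check barrier integrity, since HNP-1 may affect it. Test the fusion effect separately in primary CD4 T cells, where it could matter.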